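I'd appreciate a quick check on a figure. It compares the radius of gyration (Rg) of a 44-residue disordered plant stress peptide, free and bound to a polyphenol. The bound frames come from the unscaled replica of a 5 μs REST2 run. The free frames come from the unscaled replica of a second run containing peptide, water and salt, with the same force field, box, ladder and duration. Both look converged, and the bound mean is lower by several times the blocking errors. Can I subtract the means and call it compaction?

Yes. Such a subtraction can mislead when the free reference consists of unbound frames from the ligand-containing run, since those may be more expanded than the protein alone. Your free frames come from a matched simulation with no polyphenol in it, so that concern does not apply.

Go ahead with ΔRg = Rg(bound) − Rg(free), and take the square root of the summed squared blocking errors as its uncertainty. A decrease well beyond that uncertainty supports your reading. Report that the bound peptide is more compact in this force field.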